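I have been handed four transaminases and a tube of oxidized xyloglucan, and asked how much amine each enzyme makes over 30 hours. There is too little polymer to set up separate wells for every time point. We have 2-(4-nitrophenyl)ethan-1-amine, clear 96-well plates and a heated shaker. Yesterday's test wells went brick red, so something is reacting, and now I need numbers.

That red material is a solid, and resuspending it would leave me with opaque wells and rough estimates. I need it in a transparent layer. I will seal the plate with clear adhesive PCR film and shake it upside down, letting the deposit build on the adhesive. For each measurement I will turn it upright, read through the film at 440 nm, and invert it again. One film stays on for all 30 hours, because changing it would throw away my signal. Pyruvate standards, reacted to completion, will get identical handling.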